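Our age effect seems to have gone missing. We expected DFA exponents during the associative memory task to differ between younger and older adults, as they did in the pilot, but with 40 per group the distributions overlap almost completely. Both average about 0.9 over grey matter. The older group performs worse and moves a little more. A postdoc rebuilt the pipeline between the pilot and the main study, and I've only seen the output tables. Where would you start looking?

I would start by putting the pilot data through the new pipeline, which is the quickest decisive test. If the age effect vanishes, swap steps one at a time until it returns. If it survives, run the main data through the old pipeline too.

Among those steps, compare filtering and window ranges. A new low-pass filter or very small windows can make everyone's slope reflect smoothing. Try drift removal without low-pass filtering, with windows from about 8 samples to a quarter of the run. Then check nuisance regression and scrubbing, since motion spikes and deleted volumes will affect the older group more.

Also ask the postdoc for one participant's input series and fluctuation plot, and compare its length with the acquired run. Cutting out short memory trials and joining them tends to raise task exponents towards resting values, making them incomparable with an intact-run pilot. The 0.9 alone doesn't prove splicing, and whether it would hide an age effect is uncertain. If only the new pipeline splices, rerun on each intact run and average the exponents.

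If neither pipeline finds it in the main sample, the pilot probably overestimated it. Forty per group gives 80% power for a standardised difference of about 0.63. Check your predefined memory networks, which a grey matter average can dilute, adjust for motion, and report the confidence interval.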